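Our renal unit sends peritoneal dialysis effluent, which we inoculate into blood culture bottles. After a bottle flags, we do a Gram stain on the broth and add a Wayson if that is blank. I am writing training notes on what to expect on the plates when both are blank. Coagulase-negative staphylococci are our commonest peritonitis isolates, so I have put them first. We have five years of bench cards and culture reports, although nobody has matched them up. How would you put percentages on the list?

Match the cards to the reports first, because the order of your list may change. An isolate reaches those plates only by going unseen twice. Its share therefore depends on how common it is multiplied by how often both smears miss it, and the second factor can easily dominate. Staphylococci in flagged broth are usually conspicuous.

Start with one row per flagged effluent culture, recording the first Gram reading, the Wayson reading and whatever grew. Drop quality control bottles. Trust the card over the issued report, as someone may have amended the Gram result after seeing the Wayson.

Next, divide the isolates into coagulase-negative staphylococci, other Gram-positive cocci, Gram-negative bacteria, Candida albicans, other yeasts and the remainder. Within each, let G be the number seen immediately, W the number revealed only by the second stain, and M the number never seen.

Then calculate three things per group. W/(W+M) tells you how well the second stain rescues it. M/(G+W+M) tells you how often it slips past both. Its M divided by all M is the percentage for your notes. Should the unit's case mix shift, multiply the new prevalences by the double-miss rates and scale the results to 100%.

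Finally, make sure the rescued, missed and no-growth cultures together equal the eligible cultures with a blank first smear. Report no growth separately. Attach confidence intervals, and retrieve older cards if they leave the ranking doubtful.

For orientation, in adult blood cultures you would expect yeasts, chiefly C. albicans, to form something like half of the twice-missed isolates. Sparse or clumped cells may never reach the slide, though that explanation is unproven. The proportion is uncertain even for blood and may differ in effluent, so let your table settle it. Tell trainees now that blank smears cannot exclude yeast. If yeasts do lead, consider evaluating acridine orange, provided you have a fluorescence microscope.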